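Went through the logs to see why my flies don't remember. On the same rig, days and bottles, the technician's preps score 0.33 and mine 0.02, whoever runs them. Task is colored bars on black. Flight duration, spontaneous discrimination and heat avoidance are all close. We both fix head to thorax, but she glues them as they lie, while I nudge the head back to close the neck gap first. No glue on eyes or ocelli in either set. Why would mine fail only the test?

My best bet is that your nudge tips the head up, putting the bars too low in the fly's view for it to learn them. Glue your next batch as they lie, bridging the gap with a small drop without closing it.

Only the test requires memory. During training the heat itself tells a fly when to turn, and spontaneous discrimination only shows that it can tell the bars apart. I'd consider these causes, in order:

1. You're changing head pitch. On black, color memory tends to be best with bars about 20 degrees above the eye's equator and can vanish at or below it, while discrimination and heat avoidance persist. Tipping the head up 20 degrees brings well placed bars down to that equator. Why position matters is unknown, and your rig's best angle may differ. Match her head angle, judging it against the arena horizon as well as the thorax.

2. You're compressing the neck. Sustained pressure on the neck and its proprioceptors could disturb learned steering while sparing heat escape. Leave the natural gap, and let the glue set with nothing pressing on the head.

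3. The nudge comes with extra handling. Longer chilling or more curing light could affect learning before flight. Time both of you, and match her anesthesia, glue amount and recovery period.

First photograph about ten preps from each of you side on, clamped as in the rig, and measure head angle and neck gap blind. Bar elevation minus upward head pitch gives roughly where a bar in front falls on the eye. Then each make both nudged and untouched preps from the same bottles, about 20 per group, and run them coded and interleaved, with the punished color balanced. If the nudge is responsible, her nudged flies should fail and your untouched ones should learn.

If you want the mechanism, raise the bars by your extra upward pitch, or close the gap while preserving her angle. The second is cleaner, since pitch barely shifts images at the sides. Rescue by either points to gaze, while continued failure favors compression.

Should your flies fail both ways, watch each other mount and swap one step at a time, starting with anesthesia. Keep a photograph of one of her good preps beside the microscope as your reference.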